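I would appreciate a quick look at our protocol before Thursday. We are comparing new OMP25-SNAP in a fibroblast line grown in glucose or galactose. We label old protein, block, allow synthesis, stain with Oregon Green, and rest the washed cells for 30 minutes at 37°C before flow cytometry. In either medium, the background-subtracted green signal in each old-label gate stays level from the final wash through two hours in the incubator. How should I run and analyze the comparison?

Most people would start with the standard warm washout and compare corrected medians, and that is the right choice here.

The rest becomes misleading when cells clear labeled mitochondria during it, as recently activated CD8+ T cells can. Subsets that lose signal faster then appear to have made less. Your specific signal is stable well beyond 30 minutes in both media and every gate, so that distortion is absent.

Give both cultures the same block and synthesis interval. Stain with 5 µM Oregon Green for 30 minutes at 37°C, wash two or three times, and rest for 30 minutes in the appropriate warm medium. Replace the medium and acquire with identical settings. Carry tag-negative and freshly blocked cells through the procedure to check background and blocking.

For each gate of live single cells, subtract the median of tag-negative cells grown in the same medium. Divide the galactose value by the glucose value and summarize across independent cultures. You do not need cold handling or a bafilomycin arm.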